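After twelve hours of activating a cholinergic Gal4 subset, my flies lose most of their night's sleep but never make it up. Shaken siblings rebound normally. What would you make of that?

You may have neurons that drive wakefulness without building sleep pressure, or that suppress its expression. Wake-promoting circuits differ in whether rebound follows. Your shaken siblings show that the genotype can rebound.

The main alternatives are lingering arousal or heat masking recovery, and overestimated sleep loss, since twitching at the beam can look like wakefulness. A night of video will check the latter.

Next, compare activation alone, shaking alone and both together, with matched temperatures and parental controls. Normal rebound after both suggests activation alone builds little debt, while absent rebound suggests active suppression. Stop at lights-on and follow recovery for 48 hours, checking bout length and arousal threshold in the first six, because flies can repay debt by sleeping more deeply.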